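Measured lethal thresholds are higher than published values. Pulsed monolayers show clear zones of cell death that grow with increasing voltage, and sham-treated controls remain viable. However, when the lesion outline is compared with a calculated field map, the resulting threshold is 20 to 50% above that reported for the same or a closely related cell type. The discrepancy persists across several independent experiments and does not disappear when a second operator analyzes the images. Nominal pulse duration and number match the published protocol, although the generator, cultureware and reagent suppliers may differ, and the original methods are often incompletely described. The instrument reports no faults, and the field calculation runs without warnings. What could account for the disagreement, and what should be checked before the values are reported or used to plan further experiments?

A consistent offset of this size most likely reflects a difference in how the field was calculated or how death was defined. Gaps of 20 to 50% between laboratories are common, so your values may well be right for your conditions.

Check the field map first, since a model with wrong inputs runs without warnings. Measure electrode diameter and spacing, confirm whether spacing means centre to centre or edge to edge, and include the real liquid depth, tip height and insulating well boundaries. Refine the mesh until the threshold stops changing. See also whether the published method simply divided voltage by distance, and recalculate yours that way. Your existing voltage series offers a quick test: the threshold should stay constant as lesions grow, and drift points to geometry or image alignment. Verify the image scale too.

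Next, compare endpoints. Dye added within minutes counts reversibly permeabilized cells as dead and lowers the apparent threshold, whereas by the next day detachment and repopulation can shrink the lesion and inflate it. Lesions may be largest at 2 to 4 hours, but this varies between labs, and slowly dying cells need longer. Staining parallel wells at 15 minutes and at 2, 4 and 24 hours will show how much this contributes.

Then consider exposure conditions. Medium conductivity, calcium, temperature, confluence and repetition rate all matter, and thresholds from suspensions or hydrogels don't transfer directly to monolayers. Room temperature or calcium-free buffer can raise the lethal field. Ask the authors for these details, and run their conditions beside yours on the same day.

Measure the voltage at the electrodes under load as well, using an oscilloscope and a suitably rated differential probe. Droop or series losses need not trigger a fault, and delivering 20% less than you modelled inflates the threshold by 25%. Clean the electrodes and compare measured with predicted current. Trains of unipolar pulses of about 100 µs or longer can also coat a thin cathode with bubbles that alter the field unpredictably. Not every setup does this, so watch your strongest train. If gas builds up, repeat with a wider cathode, update the model and measure at the thin anode.

If delivery, staining time and model hold up, use your own thresholds for planning. Report them with the measured waveform, geometry, medium, temperature, staining time and border definition. For independent confirmation, run a short dose response between parallel plates, where the field is nearly uniform.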